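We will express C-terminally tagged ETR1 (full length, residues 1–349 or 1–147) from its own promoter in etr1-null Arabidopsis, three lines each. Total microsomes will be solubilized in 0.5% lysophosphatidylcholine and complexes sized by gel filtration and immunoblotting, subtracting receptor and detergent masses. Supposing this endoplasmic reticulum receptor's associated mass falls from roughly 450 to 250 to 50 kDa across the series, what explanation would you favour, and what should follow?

Let's map the losses onto the protein. Cutting back to residue 349 removes the kinase and receiver domains and about 200 kDa of associated mass. Cutting to 147 removes the GAF region and another 200 kDa. Both regions are plausible binding surfaces, since the kinase and receiver region binds CTR1 and the GAF region mediates contacts between receptors.

Could the fragments instead lose partners by leaving the endoplasmic reticulum? Total microsomes would conceal that, because they include other membranes. However, most of a fragment would have to move to shift its main peak, and all three retain the transmembrane region responsible for targeting. We can regard wholesale mislocalization as less likely.

The closer competitor is that our subtraction counts extra receptor copies and elongated shape as partners. Without tags, the dimers weigh roughly 164, 78 and 33 kDa. If each formed a cluster of four dimers and we subtracted only one, we would obtain about 490, 230 and 100 kDa. That is close enough to our series that sizing cannot exclude it. It does require the membrane domain alone to sustain clustering, whereas the shortest fragment's 50 kDa excess is within plausible error in the detergent correction. Clustering through the GAF region remains possible, and would itself be a form of domain-dependent assembly.

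We would therefore favour modular assembly, with the GAF and kinase/receiver regions each supporting associations and the membrane region holding little, without yet assigning 200 kDa of distinct partners to each. Next we should affinity-purify all three constructs for mass spectrometry beside an untagged control, looking for proteins that drop out at each truncation. Recovering essentially only ETR1 would point to self-association and shape instead. A sucrose gradient with and without magnesium, probed for compartment markers, would confirm that we are comparing receptors in the same membrane.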